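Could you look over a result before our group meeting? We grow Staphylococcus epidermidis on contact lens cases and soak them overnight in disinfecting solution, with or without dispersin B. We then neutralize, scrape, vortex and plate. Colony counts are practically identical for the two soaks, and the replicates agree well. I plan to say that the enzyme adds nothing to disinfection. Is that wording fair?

Not yet. Staphylococcal clumps can survive vortexing, and each gives only one colony. If dispersin B splits them, fewer survivors could produce the same count.

Add buffer-only and enzyme-only cases, and count the soaking fluid too. A rise with enzyme alone suggests dispersal, although no rise cannot exclude it. Inspect the suspensions you plate under a microscope. If clumping differs, sonicate all groups after neutralization until counts plateau and particle sizes match, using settings harmless to already dispersed cells. Then compare again.

Meanwhile, say that recoverable counts did not differ and that clump breakup could have masked killing.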